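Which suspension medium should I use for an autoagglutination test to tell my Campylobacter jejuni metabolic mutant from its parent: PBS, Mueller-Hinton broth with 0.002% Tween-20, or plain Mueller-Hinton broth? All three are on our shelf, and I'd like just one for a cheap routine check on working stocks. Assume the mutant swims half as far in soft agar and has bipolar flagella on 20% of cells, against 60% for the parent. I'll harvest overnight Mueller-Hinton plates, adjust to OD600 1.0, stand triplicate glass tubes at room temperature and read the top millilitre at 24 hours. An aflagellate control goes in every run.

The mutant and parent are both mixed populations, and the 80% of mutant cells without bipolar flagella need not be bare. Many could carry a single filament, and the mutant still swims half as far as its parent. Because autoagglutination depends largely on contacts between glycosylated filaments, flagellated cells may form clumps that carry their neighbours down too. A threefold difference in bipolar cells therefore need not produce much difference in the top millilitre after 24 hours. The aflagellate control could stay turbid and make the run look successful while both test strains settle almost completely.

That makes the media unlikely to be interchangeable. PBS is simple and limits metabolism, but its salt screens repulsion between cells, and a full day gives even a weak agglutinator time to catch up. Plain broth supplies nutrients but has no ingredient intended to weaken adhesion, so it carries a similar risk. A trace of Tween-20 should weaken hydrophobic contacts and sticking to glass, which could keep a sparsely flagellated strain suspended while the parent still clumps. It could also do too little, or suppress clumping in both strains, and the flagellar counts cannot settle that.

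Differential growth in broth would ordinarily be a concern with a metabolic mutant, but C. jejuni does not grow appreciably below about 30 °C, so room temperature largely removes it. Harvesting both strains from overnight plates and matching their starting densities deals with the obvious differences in preparation. The main uncertainty is whether the endpoint can resolve a partial defect.

I would provisionally choose Mueller-Hinton broth with 0.002% Tween-20, and make the first run a comparison of all three media using verified parent, mutant and aflagellate stocks. That costs 27 tubes and one day. Keep the Tween broth if it separates mutant from parent well beyond the scatter among tubes, and otherwise adopt whichever alternative does. If none separates them, use soft agar for the routine check, since it already gives a twofold difference.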